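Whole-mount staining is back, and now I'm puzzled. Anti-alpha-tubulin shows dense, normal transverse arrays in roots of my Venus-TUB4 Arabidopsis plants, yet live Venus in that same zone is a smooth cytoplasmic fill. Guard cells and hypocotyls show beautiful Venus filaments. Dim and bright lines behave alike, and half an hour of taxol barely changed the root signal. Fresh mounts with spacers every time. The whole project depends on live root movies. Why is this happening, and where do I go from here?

Your root microtubules are fine, and Venus-TUB4 is most likely incorporating poorly into them. The antibody sees native polymer, while Venus reports only the fusion. Similar results in dim lines argue against overexpression, and taxol should have drawn assembly-competent tubulin into filaments. This split between shoots and roots is characteristic of tagged wild-type TUB4. Changing Thr166 to alanine (T166A) strongly promotes root incorporation, probably by preventing phosphorylation there, though that mechanism is unproven.

I'd stop screening these lines and change the marker.

- Introduce T166A into your construct, counting from tubulin's own first methionine. Keep Venus N-terminal and use about 1.5 kb of TUB4 promoter, since 35S expression can stunt seedlings. Screen about 20 T1 plants by their roots and keep dim ones without twisting or skewing.
- Request mCherry-TUA5 or YFP-TUA5 seed now. Both label roots, so you could be filming within two weeks of its arrival. T166A may alter regulation, so compare with these before measuring dynamics or studying tubulin phosphorylation. You could also build UBQ10-driven Venus-TUA5 with an N-terminal tag and flexible linker.
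- As a fallback, use a weak GFP-MAP4 binding domain line for array organisation, watching for bundling. EB1b-GFP is better if you mainly need growth rates and directions.

While you wait, run an anti-GFP blot on roots and shoots, since root-specific cleavage is the main alternative. A band near 77 kDa means intact fusion, whereas a strong root band near 27 kDa means free Venus and makes a new linker worth trying. You can also add anti-GFP to your whole-mount staining after a brief detergent extraction in microtubule-stabilising buffer. Arrays that stain for tubulin but lack Venus would confirm that the label is being left out.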